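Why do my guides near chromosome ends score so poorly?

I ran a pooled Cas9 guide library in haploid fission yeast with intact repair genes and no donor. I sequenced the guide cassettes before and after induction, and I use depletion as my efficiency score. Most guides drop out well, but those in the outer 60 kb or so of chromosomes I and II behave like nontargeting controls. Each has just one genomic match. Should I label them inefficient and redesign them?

Label them as unmeasured for now. Depletion requires cut cells to die or fall behind, and yours may do neither. After losing a nonessential tip, S. pombe can degrade roughly 20 kb inward to a repeat and recombine with another chromosome end. The target disappears while the guide cassette stays in the pool. A single genomic match tells you nothing about repeats that far away.

Flag every guide with no essential gene between its target and the telomere, and search inward to the first essential gene for repeats shared with other ends. This healing has been mapped at only one end, so check several guides individually. Compare active and dead Cas9 by qPCR across the target in the first hours, normalized to an uncut locus.

To score the guides in place, insert a marker distal to their targets. Induce each strain without selecting for the marker, recover colonies without induction, and replica-plate. Subtract the uninduced fraction lacking the marker from the induced fraction. Confirm losses by PCR, since subtelomeric markers can be silenced, and validate the ranking against your qPCR.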